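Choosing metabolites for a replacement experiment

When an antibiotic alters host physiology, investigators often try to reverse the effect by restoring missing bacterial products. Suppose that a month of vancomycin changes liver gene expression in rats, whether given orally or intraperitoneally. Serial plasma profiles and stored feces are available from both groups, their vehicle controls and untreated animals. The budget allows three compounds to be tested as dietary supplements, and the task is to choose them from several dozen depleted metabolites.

Most people would begin by crossing out everything that also fell after injection, reasoning that those changes must be systemic. This filter can discard the strongest candidates. Repeated intraperitoneal vancomycin can deplete secondary bile acids and hippuric acid in a pattern resembling oral treatment. A drug excreted mostly in urine may still reach the intestine in amounts that matter to bacteria. The shared liver response could therefore be microbial too.

Begin instead with data quality. Confirm that fasting and collection times were uniform, and examine control variance. Cholic acid may differ by three orders of magnitude between healthy rats, so one striking sample should not determine the shortlist.

Next, express each result as log10(value / median of concurrent untreated controls). Fit a model with fixed effects for treatment and day and a random effect for animal. Compare each route with its own vehicle, then group the t-values of responsive metabolites by Ward clustering. If the injected profile tracks the oral one and several secondary bile acids are repeatedly low, abandon the filter and keep the shared decreases.

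Then test feces from both routes for vancomycin and community composition. This check matters because the evidence for gut effects after injection is slim and indirect, and transport in bile remains hypothetical. Bacterial output can also change with little shift in composition.

Finally, weigh the markers individually. Secondary bile acids that fall consistently by both routes, typically less after injection, remain good candidates. Hippuric acid is less informative, since it falls broadly with antibiotics and requires glycine conjugation by the host. Examine kidney injury markers before treating its loss as bacterial. A rise in taurine-conjugated primary bile acids supports gut exposure more selectively, but injected vancomycin may not produce one, so do not require it.

Choose the three compounds by consistency of depletion, known bacterial origin and relevance to the liver response. Size the supplementation groups from the variance already observed.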